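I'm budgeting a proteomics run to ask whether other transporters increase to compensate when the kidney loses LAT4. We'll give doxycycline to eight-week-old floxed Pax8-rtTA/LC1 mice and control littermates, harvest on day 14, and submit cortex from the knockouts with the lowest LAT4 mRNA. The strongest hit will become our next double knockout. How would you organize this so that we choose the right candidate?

Move the harvest to week five. On day 14, even mice with barely detectable transcript retain roughly two thirds of their cortical LAT4 protein. You would be searching for compensation in tissue that still has most of the transporter, and could miss your best candidate.

Put both genotypes on 2 mg/mL doxycycline in 2% sucrose water for ten days, making it fresh every two to three days, and add a booster on days 28–30. That brings cortical loss to about 90% five weeks from the start.

Before paying for mass spectrometry, measure transcript and protein in the same cortex pieces from several knockouts and controls. Trim off the medulla, where LAT4 disappears earlier. Blot membrane fractions, correct for β-actin and calculate loss as 1 − knockout/control.

Low mRNA with persistent protein means holding the remaining mice and retesting after two to three weeks. High levels of both call for a recombination check and another induction. When both have fallen by about 90%, submit the cortex and rank your candidates from those samples.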